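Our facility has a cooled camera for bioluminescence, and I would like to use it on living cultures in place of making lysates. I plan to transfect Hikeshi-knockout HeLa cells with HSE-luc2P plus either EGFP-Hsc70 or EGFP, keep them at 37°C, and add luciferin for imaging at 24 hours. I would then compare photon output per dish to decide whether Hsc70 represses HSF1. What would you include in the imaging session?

Above all, include EGFP-Hsc70 with a nuclear localization signal. The camera sees the same enzyme in the same cells as a luminometer would. In unstressed HeLa cells missing the import carrier Hikeshi, your current fusion increases reporter output. Suppression requires nuclear entry, and the targeted fusion delivers a large reduction that deepens with dose.

Prepare dose series of nuclear, untargeted and export-tagged Hsc70, all with equal reporter and total DNA. Keep EGFP as the reference, and add a dish with restored Hikeshi as a separate way of lowering the signal. Use the same luciferin incubation and exposure throughout, subtract background, and express each dish relative to EGFP.

Photon counts alone will not tell you what happened at the promoter, because firefly luciferase is among the proteins that HSP70 looks after. Brighter dishes conceivably contain better-protected enzyme, though a true gain in HSF1-driven transcription is also plausible.

Harvest RNA straight after imaging and assay HSPA1A and DNAJB1. Conclude that Hsc70 represses HSF1 if the nuclear construct reduces both photon output and these transcripts.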